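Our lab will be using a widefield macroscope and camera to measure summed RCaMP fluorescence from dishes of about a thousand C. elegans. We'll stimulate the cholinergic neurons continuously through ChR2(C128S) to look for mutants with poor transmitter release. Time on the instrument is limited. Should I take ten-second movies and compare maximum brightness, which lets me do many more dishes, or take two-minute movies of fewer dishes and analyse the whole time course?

Take the two-minute movies. Summing camera pixels still gives you a pooled calcium signal, and in that kind of measurement *unc-17(e113)* and *unc-13(e1091)* reach wild-type peaks despite severe loading and priming defects. They differ by fading sooner. For *unc-17*, the gap opens at around 20–25 seconds, so extra ten-second movies won't recover it.

Leave the blue light on for all 120 seconds. Subtract the resting signal and the offset that the blue light adds, note the peak, and divide the entire trace by that peak. Compare genotypes on both the raw peaks and these scaled curves.

Spend your first booking on *unc-17(e113)* and two wild-type dishes, replicated three times at your usual intensity and a lower one. You want to see the mutant's fade fall reproducibly outside the wild-type range, and whether dimmer light separates the peaks.

Some priming mutants, including *unc-18(e234)*, don't fade early, so avoid certifying a strain from a normal curve. Once your control separates, start the candidates with full-length movies.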